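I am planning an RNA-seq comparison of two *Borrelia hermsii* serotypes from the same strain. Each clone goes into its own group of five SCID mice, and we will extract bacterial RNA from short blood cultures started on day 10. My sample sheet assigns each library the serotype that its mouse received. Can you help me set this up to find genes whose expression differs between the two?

First make sure that the sample sheet will still be true at collection. Vmp switching proceeds in animals without antibodies, and by day 10 you should plan on most cultures carrying new variants beside the original type. Comparing such blends could blur real differences.

Begin with a short time course to find the earliest day that gives sufficient RNA. Include day 3, remembering that the lack of detectable switching at that point applies to immunocompetent mice and is untested in SCID mice. Pilot both clones, because the available evidence is slim and covers only one starting serotype.

In the main experiment, minimize culture time and save DNA from both inocula and every sample. Amplify the vmp expression locus, digest it to completion, and look for bands absent from the matching inoculum. Check Sanger traces for secondary peaks as well, and deep sequence any unclear amplicons. Make libraries only from samples that meet your chosen purity threshold. If many fail, bring collection forward for both groups so that time remains matched.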